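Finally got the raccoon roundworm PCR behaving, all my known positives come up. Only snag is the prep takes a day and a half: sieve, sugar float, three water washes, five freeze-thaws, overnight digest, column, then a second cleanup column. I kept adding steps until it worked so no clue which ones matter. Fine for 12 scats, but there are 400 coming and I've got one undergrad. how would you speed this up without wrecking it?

I'd replace the freeze-thaws and overnight digest with bead beating, since cracking the eggs and removing inhibitors are probably what matter.

1. Heat sealed aliquots at 95°C for 10 minutes to kill the eggs, which survive freezing and bleach. Have your undergrad treat raw scat as infectious.
2. Beat 200 mg in lysis buffer with 0.5 to 1 mm zirconia beads for three 1-minute bursts.
3. Finish with one inhibitor-removing kit, such as PowerFecal Pro, running 24 plus a blank in about three hours.

First compare both preps on your 12 scats, including weak positives diluted in negative scat, with an internal amplification control. If that control fails, dilute 1:10 or restore the second column. If only weak positives drop out, beat longer, then restore the float with one wash.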